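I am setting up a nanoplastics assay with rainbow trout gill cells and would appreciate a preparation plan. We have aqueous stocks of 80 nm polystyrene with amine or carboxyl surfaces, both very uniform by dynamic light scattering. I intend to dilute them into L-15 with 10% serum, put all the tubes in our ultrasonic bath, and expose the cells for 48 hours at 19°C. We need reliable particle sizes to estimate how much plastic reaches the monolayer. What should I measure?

First find out whether the bath helps or harms. Aminated polystyrene can aggregate when sonicated in medium with serum, even under conditions that work for carboxylated beads. Your dose estimate would then partly reflect clumps made during preparation. The evidence is narrow and the mechanism unknown, so check with your own beads, bath and L-15.

Make one dilution per surface and divide it between two tubes. Only vortex the first, and sonicate the second. Read both at once, with complete L-15 as a blank, and repeat on fresh preparations. Skip the bath wherever it alone produces broadening or larger peaks. Should both tubes look bad, examine the stock, bead concentration and medium. A near-zero zeta potential does not by itself mean immediate clumping.

Aim for one main peak near the bead size and a polydispersity index of roughly 0.2 or less, using the mildest handling each surface allows. Verify mostly single beads by electron microscopy. Finally, dose promptly and size again after 48 hours at 19°C, as initially good suspensions may drift.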